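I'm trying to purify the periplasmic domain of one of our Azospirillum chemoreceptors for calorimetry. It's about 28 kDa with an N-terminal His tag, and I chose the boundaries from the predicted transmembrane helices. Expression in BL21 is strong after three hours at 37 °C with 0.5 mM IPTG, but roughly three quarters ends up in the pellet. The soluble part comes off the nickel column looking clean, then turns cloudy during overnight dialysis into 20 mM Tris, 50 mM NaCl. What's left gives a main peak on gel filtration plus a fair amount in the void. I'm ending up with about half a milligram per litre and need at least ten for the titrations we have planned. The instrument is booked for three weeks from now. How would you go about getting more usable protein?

I'd express colder and fix the buffer, since you're losing protein at both steps. Induce at OD600 0.6 with 0.1 mM IPTG overnight at 18 °C, and grow 4 to 6 litres.

The clouding suggests too little salt or a pH near the pI. Test aliquots overnight with 150 or 300 mM NaCl and 10% glycerol, at least one pH unit from the pI. Skip dialysis and gel filter straight after the nickel column, ideally into phosphate or HEPES, as Tris has a large ionisation heat. Keep the main peak, and dissolve your ligand in that same buffer.

As insurance, start cloning now, trimming any leftover hydrophobic helix ends using an AlphaFold model and adding a cleavable MBP tag. Switch if yields are still poor after a week, keeping refolding from the pellet as a last resort.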